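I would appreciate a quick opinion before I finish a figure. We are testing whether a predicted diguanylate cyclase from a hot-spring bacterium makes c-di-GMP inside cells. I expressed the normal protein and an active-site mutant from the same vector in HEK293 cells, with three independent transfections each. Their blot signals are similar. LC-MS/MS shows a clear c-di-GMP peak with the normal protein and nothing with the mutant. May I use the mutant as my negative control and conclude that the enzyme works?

Yes, you may. Dead cyclases can mislead when the host makes its own c-di-GMP. Bacteria lacking all annotated intact cyclases can keep near-wild-type amounts, partly through pseudogenes with a catalytic domain beyond an early stop, and a dead enzyme can push that pool out of detectable range. Findings are few and mixed, so check against empty vector if you ever work in such a strain.

Your HEK293 cells are human and have no native diguanylate cyclases. There is no host pool for the mutant to hide, so proceed normally.

1. Confirm the peak's retention time and ion transitions against an authentic standard.

2. Quantify it from your calibration curve and normalize to total protein.

3. Plot all three transfections, marking the mutant samples as below detection and stating the limit. Give the amount produced, since a nondetect cannot support an exact fold change.

4. Include the blot to show comparable expression.

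Your legend can say that the protein produces c-di-GMP in these cells and requires an intact active site to do so.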